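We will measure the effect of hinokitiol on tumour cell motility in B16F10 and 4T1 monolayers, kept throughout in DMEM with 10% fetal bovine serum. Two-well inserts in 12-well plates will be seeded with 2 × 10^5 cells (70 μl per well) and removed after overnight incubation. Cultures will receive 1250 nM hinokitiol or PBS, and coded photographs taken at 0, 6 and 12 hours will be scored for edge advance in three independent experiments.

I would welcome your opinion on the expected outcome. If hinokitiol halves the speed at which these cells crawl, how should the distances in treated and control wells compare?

The measured distance begins at the sharp edge left by the insert. Cells crawl from there onto bare surface, but in 10% serum they also divide, so growth could contribute to the advance. With doubling times of roughly 14 to 20 hours, some division will occur. However, these densely seeded patches will grow more slowly, and most daughters stay behind the front, adding density. Over 6 to 12 hours, edge position mainly reflects crawling. Even if division supplied a fifth of the control advance and was untouched by hinokitiol, the ratio would only shift from 0.5 to 0.6.

Distance could also be lost at scoring if the control edges meet. At roughly 10 to 20 μm per hour, each edge travels 120 to 240 μm in 12 hours, against about 250 μm available in a typical insert gap. Only the fastest controls would run out of room, and the 6-hour photographs cover that case.

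Treated edges should therefore advance about half as far as control edges in both lines, for example 75 versus 150 μm at 12 hours. If a control gap has closed by then, the 6-hour comparison is the one to use.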